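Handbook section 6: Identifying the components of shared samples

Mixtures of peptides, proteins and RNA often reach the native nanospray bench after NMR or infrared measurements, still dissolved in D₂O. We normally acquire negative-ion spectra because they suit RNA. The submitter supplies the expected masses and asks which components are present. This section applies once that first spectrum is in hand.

The usual first move is to mark unmatched components as absent. Before doing so, follow these steps.

1. Run an H₂O counterpart at equal concentration and emitter size, because D₂O can nearly abolish peptide and protein anions while RNA survives.
2. Compare polarities and sodium adducts, because a mainly negative-mode loss with heavier adduction indicates solvent suppression.
3. Use 1 µm emitters, ammonium acetate or in-source activation to regain some signal. Activation can separate complexes.
4. Repeat this check for each new system, because the supporting evidence covers few molecules.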